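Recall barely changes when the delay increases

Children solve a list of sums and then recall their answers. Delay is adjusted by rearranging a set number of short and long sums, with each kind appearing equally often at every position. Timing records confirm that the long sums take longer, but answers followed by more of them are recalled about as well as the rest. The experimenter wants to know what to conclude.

Reporting that nothing was forgotten could mistake two opposing effects for none. Long sums leave children with poorer memory for their own answers, despite balanced positions and no added retention time. Your design gives those weaker answers the shorter delays.

Split the data by each answer's own sum length, and compare delays within one length and position. Discard contrasts lacking a match. Model own length alongside the count of subsequent long sums to estimate each cost. In future lists, choose lengths independently so that the mix varies.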